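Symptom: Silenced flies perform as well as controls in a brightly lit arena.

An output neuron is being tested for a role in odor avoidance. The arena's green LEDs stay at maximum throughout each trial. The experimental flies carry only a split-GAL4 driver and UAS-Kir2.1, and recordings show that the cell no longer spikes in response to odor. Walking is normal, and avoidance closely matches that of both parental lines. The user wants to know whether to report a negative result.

Diagnosis: First establish what silences the cell. When light drives an opsin such as GtACR1, a null at maximum brightness is inconclusive, because a behavioral effect can appear at a low dose and disappear at a high one. That situation calls for dimmer settings, each with its own genetic controls.

Here the silencer is Kir2.1, a potassium channel that is not gated by light. The LEDs only illuminate the arena, and all genotypes receive the same illumination. Dimming them would not adjust the silencer, so a series of light doses is unnecessary.

Action: Analyze the experiment in the usual way. Subtract each parental line's mean avoidance score from the experimental mean, and calculate confidence intervals using independently tested groups as the replicates. Compare the intervals with the smallest change that would matter biologically. If they exclude a change of that size, report that silencing had no meaningful effect on avoidance under these conditions, and include the recordings and walking data. If they are too wide to decide, collect a larger sample with the same setup.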